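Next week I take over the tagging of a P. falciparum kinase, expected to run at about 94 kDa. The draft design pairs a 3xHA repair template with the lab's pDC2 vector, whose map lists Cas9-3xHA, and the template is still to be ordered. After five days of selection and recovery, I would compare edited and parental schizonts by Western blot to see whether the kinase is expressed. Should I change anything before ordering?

I should give the kinase a tag that Cas9 doesn't have. Recovered parasites can continue expressing Cas9-3xHA after the drug comes off, producing anti-HA bands around 168 and 95 kDa. The smaller would sit almost exactly where I expect the kinase, and an empty parental lane would make it convincing.

Keeping HA would require an extra control line with Cas9 as its only HA protein, whereas a different epitope makes the parent sufficient. I'll order the template with Myc in place of HA and probe edited and parental schizonts with anti-Myc.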